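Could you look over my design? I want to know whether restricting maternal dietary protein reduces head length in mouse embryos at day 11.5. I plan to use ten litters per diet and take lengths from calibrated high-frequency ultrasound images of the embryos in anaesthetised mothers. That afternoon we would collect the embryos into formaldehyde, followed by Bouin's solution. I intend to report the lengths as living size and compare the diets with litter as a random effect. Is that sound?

Yes, it is. Your lengths will come from living embryos in the uterus, and nothing you do to the tissue that afternoon can alter the images.

I would answer differently if you were measuring the preserved heads. Before they ossify, formaldehyde and then Bouin's can reduce their linear size by roughly a quarter. Mixtures of formaldehyde and glutaraldehyde shrink them much less, although shape may still change with scanning in air. Because findings vary among labs, that kind of work needs a check against your own fresh embryos. Your ultrasound lengths contain no fixation effect to correct.

Here is how I would proceed.

1. Image both diet groups at the same gestational age, with the same anaesthesia and instrument settings.
2. Define the imaging plane and endpoints beforehand, and reject oblique views.
3. Measure without knowing the diet, and repeat a few measurements to estimate error.
4. Fit your planned model, since littermates are not independent.

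Go ahead, and report the lengths as measured, with the diet difference and its confidence interval.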